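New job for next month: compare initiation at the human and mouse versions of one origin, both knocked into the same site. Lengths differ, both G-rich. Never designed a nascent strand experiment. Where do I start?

I'd use short nascent strand qPCR on asynchronous cells, and design the primers before finalising the constructs. Signal falls with distance from the start site, so origins of different lengths can look different while firing equally well. Even a shift of under 200 bp can matter. Keep the origins in the same orientation, and place your primary amplicon equally far downstream of the last main G4 motif in each, counting along the G-rich strand and matching within about 20 bp. Use different primer pairs if necessary, or even out the distances with neutral spacer. Add amplicons in shared sequence on both sides of the insert, plus one further out, and plot signal against distance from the G4s, since the two origins may not start in the same place.

Make two or three verified single-copy clones per origin, plus an empty-site control. G-rich DNA resists lambda exonuclease and can mimic initiation, so also include an aliquot treated with RNase or alkali before digestion, which should lose any true nascent signal.

Start with 50 to 100 million exponentially growing cells per prep. Extract DNA gently, keeping everything RNase-free because the RNA primers protect your strands. Heat-denature, separate on a neutral 5 to 30% sucrose gradient, and pool roughly 0.5 to 2 kb, which excludes Okazaki fragments. Phosphorylate with T4 polynucleotide kinase and digest overnight with lambda exonuclease at 37°C in fresh buffer, doing two or three rounds of both steps.

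Run each primer pair against a genomic DNA standard curve from the corresponding knock-in cells. Express each result relative to a strong endogenous origin, and check purity at an origin-free site. Aim for three independent preps per clone, with human and mouse samples processed side by side and identical size cuts.

If the G-rich background persists, BrdU pulse labelling and immunoprecipitation of size-selected strands avoids the exonuclease. If you care more about when the locus replicates, sort S-phase fractions and measure timing instead.

Spend this month practising on the parental cells. Once a known origin reproducibly gives around tenfold enrichment over background, you're ready for the clones.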